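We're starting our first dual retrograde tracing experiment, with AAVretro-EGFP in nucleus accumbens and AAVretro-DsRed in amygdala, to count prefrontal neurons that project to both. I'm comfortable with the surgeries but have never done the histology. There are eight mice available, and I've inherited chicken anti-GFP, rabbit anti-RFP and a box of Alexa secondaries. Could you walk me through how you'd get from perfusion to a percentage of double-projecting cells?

I'd stain floating sections for both reporters and count confocal stacks, taking two mice through first. Check that your anti-RFP recognizes DsRed.

Three to four weeks after injection, perfuse with PBS and then about 30 ml of 4% PFA. Postfix overnight at 4°C, sink in 30% sucrose and cut 40 µm coronal sections, or use a vibratome and skip the sucrose. Section both injection sites too, excluding misses by preset criteria.

Block every fourth prefrontal section for an hour in PBS with 5% normal serum from the secondary host and 0.3% Triton. Incubate in both primaries overnight at 4°C, starting at 1:1000. Wash three times for ten minutes, then give two hours in cross-adsorbed anti-chicken 488 and anti-rabbit 568 at 1:500. Wash, add DAPI and mount. Include a no-primary control.

Before counting, stain single-virus tissue for each reporter with all the antibodies and use it to set thresholds. Many anti-RFPs are specific, but one that also binds EGFP makes accumbens-only neurons look double-projecting. If EGFP-only cells are red only when anti-RFP is included, replace it or use native DsRed, which may miss dim cells.

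Image four to six atlas-matched sections per mouse at 20x, scanning sequentially with 2 µm steps. Mark somata in each channel independently in Fiji or QuPath, confirming doubles in single planes.

Divide doubles by all labeled cells (green plus red minus doubles), and also report them as a fraction of each projection. Treat each mouse as one replicate.

With specific staining, incomplete labeling makes this an underestimate, so consider coinjecting both viruses at one site in one mouse to see the maximum overlap you can detect.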